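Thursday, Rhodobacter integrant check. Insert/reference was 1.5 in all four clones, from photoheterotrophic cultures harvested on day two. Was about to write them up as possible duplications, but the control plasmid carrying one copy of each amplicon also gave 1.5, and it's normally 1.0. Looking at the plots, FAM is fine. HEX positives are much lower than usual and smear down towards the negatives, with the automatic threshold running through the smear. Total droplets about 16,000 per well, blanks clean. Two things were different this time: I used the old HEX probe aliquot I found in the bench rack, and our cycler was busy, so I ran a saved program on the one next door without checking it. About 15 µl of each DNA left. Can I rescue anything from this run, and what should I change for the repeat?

You can probably rescue a provisional answer: the clones match your 1:1 control, so they are most likely single copy. Assuming HEX is the reference, weak positives counted as negative would inflate every ratio. Set a manual threshold just above the HEX negatives, using the blanks and 2D plot as guides. If the control returns to 1.0 and the ratios hold when you nudge the line, the estimates are usable. If the smear merges with the negatives, rely on the repeat. Don't simply divide by 1.5.

I suspect the program first, because the wrong annealing temperature or short extension can cause rain in just one assay. A light-damaged probe is next, though that tends to dim the whole cluster. Compare the saved program with yours, including cycle number and ramp rate (normally 2°C per second on a Bio-Rad system).

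Repeat with fresh probe and your usual cycler and program, running the plasmid alone first to spare your DNA. Include wells with the old probe: if only those fail, discard it, and if both work, blame the cycling. If both smear, try fresh primers and a 55 to 65°C annealing gradient.

Once the control reads 1.0, run the clones in duplicate. At 1 to 2 µl per well, you have plenty.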